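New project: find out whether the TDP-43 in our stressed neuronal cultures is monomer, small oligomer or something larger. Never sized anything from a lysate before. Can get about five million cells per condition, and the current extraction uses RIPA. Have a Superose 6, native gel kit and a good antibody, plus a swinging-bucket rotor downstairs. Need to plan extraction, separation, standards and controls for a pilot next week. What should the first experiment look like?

I'd start with a mild extraction, run the soluble material on the Superose 6, and blot the pellet too. Drop RIPA for sizing, because it can disrupt oligomers, while the largest aggregates get discarded in its pellet.

Compare unstressed and stressed cultures, ideally with a spare of each for practice.

- Lyse five million cells for 20 minutes on ice in 250 µL of 20 mM HEPES pH 7.4, 150 mM NaCl, 2 mM MgCl2 and 0.5% NP-40, with protease and phosphatase inhibitors. Include Benzonase, since TDP-43 is largely nuclear and bound RNA makes it look bigger.
- Save 10% as input and spin at 16,000 g for 15 minutes. Dissolve the pellet in SDS sample buffer or 7 M urea, without heating the urea.
- Inject 200 µL fresh, assuming a 10/300 column, at 0.3 to 0.4 mL/min in cold buffer with 0.05% NP-40. Collect 0.5 mL fractions from 7 to 21 mL.
- Precipitate fractions with TCA and blot alongside known proportions of input and pellet to estimate recovery. Check a dilution series of lysate this week, because detection is your likeliest limitation.
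- Calibrate with thyroglobulin, ferritin, aldolase and ovalbumin in the same buffer, and reprobe for GAPDH as an internal marker.
- Use 0.5 mM sodium arsenite for an hour as a positive control for reduced solubility.

Look for a shift relative to unstressed cells, towards earlier fractions or the pellet. Normal TDP-43 self-associates and has a disordered tail, so expect it to elute earlier than its 43 kDa suggests. You'll get apparent sizes, which can include binding partners, rather than subunit counts.

If the shift is small, try blue native PAGE, with DSG crosslinking of intact cells as an independent test for oligomers. If signal sits in the void or recovery is poor, move to a 10 to 40% sucrose gradient. If it's mostly in the pellet, follow up with sarkosyl fractionation and SDD-AGE.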